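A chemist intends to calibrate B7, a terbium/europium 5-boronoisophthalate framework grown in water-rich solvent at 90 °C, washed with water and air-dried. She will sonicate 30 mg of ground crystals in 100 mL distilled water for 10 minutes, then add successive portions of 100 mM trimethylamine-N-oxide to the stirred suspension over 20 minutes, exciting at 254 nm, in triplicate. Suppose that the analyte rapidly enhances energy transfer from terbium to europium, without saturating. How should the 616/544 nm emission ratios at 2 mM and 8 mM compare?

I begin by assigning the bands: 544 nm is terbium emission and 616 nm is europium emission. More efficient transfer from terbium to europium drains the first and feeds the second, so both changes raise the 616/544 ratio.

Because concentration rises with time in a stepwise titration, I wonder whether slow aggregation or structural change in water could pass for a TMAO response. Aggregation and settling mainly change how much solid sits in the beam, which scales both bands together, and stirring limits settling anyway. Structural change could alter the ratio by changing metal spacing or coordinated water. However, these crystals formed in water-rich solvent at 90 °C and were then washed with water, so substantial reconstruction during 20 minutes at room temperature is unlikely. They were only air-dried, so I wouldn't expect a large rehydration drift either. To reverse the comparison, any drift would have to oppose and exceed the response to an additional 6 mM of analyte, and nothing here points to that.

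Dilution is the other thing I check. Reaching 2 mM takes about 2.0 mL of stock and reaching 8 mM takes about 8.7 mL in total, so the suspension is only about 6% more dilute at the second point. That lowers both intensities slightly and cancels in the ratio, since the transfer happens within each particle.

With a rapid response and no saturation, the 616/544 nm ratio should be higher at 8 mM than at 2 mM, with both above the starting value. It need not be four times higher, because the ratio is already nonzero without TMAO. If the response is linear, the increase above the blank at 8 mM will be about four times the increase at 2 mM.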